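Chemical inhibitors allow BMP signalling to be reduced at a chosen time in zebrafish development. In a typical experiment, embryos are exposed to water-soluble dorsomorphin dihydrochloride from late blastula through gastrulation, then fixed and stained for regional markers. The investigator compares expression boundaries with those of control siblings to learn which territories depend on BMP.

Embryos should be dechorionated before exposure. At 10 μM, this salt moderately dorsalizes naked embryos, but its effect on intact ones is reported to be greatly reduced. Retaining the chorion for protection therefore risks a false negative.

At about 3 hours post fertilization, incubate experimental and control embryos in 0.5 mg/mL pronase until the earliest chorions give way. Wash three times in E3 and keep the embryos submerged on thin 1% agarose. At 4–4.3 hours, transfer about 30 into 5 mL of E3 with 5 μL of 10 mM aqueous stock, or water alone. Incubate at 28°C, protected from light, and fix at 85% epiboly. Successful treatment extends dorsal aldh1a2 ventrally and abolishes ventral cyp26a1. When responses are weak, verify chorion removal first, since higher doses invite off-target effects.

Support for this precaution is limited to one laboratory's qualitative observation, and the mechanism is untested. For other formulations, including the free base in DMSO, compare intact and dechorionated clutchmates, each given drug or vehicle.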